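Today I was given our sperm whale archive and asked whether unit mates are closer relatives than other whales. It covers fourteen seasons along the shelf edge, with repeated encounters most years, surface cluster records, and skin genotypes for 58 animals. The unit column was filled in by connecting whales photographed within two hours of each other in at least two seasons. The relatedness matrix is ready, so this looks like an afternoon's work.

Fourteen seasons is a long time for permanent links to pile up. Converging units could be tied through many pairs, escaping any single-bridge check and lowering apparent kinship.

First I will calculate seasonal half-weight indices (shared-cluster days divided by the pair's average days identified), flag modularity exceeding about 0.3, and tally the subsets' days together annually. Where separate sets become lastingly inseparable, I will preserve both original units and log when. Where they come and go, I will mark modules inside one. Evidence for that judgement is slight, so I will test kinship pooled and split.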